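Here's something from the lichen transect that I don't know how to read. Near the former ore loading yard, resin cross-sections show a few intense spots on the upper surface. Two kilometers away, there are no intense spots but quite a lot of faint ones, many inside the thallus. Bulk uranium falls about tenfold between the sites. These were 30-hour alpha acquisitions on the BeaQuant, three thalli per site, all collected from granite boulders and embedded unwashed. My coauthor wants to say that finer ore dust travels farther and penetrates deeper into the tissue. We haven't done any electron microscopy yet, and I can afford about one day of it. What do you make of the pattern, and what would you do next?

The intense surface spots fit coarse ore dust settling near the yard, but deeper penetration goes beyond your evidence. Fine dust does travel farther, yet faint internal spots could also be granite grains enclosed during growth, local concentrations of natural Po-210, or uranium taken up from solution. Polishing debris can produce spots too, as can air pockets in sections thicker than about 100 µm, probably through charge buildup.

Before booking the SEM, plot each spot's counts against time from your existing runs. Real sources are steady within counting noise, air pockets tend to rise for hours and then level off, and discharges from loose dust fade. Set aside probable artifacts, and treat spots with too few counts as unresolved.

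Next compare faint spots per unit area at both sites, using the same threshold, masking the intense spots and treating each thallus as one replicate. They may be equally common near the yard. Then run a resin blank and the same species from granite well away from the yard, at the same thickness and also for 30 hours. If that lichen looks like your distant ones, you don't need ore to explain them.

Spend the SEM day on backscatter imaging and EDS, with sections carbon coated and autoradiographs registered beforehand. Allow two hours for the intense spots to fingerprint the ore, and the rest for internal spots in the distant and reference thalli, noting any that sit over voids. Matching uranium minerals would support transport, whereas zircon or monazite would suggest granite. Finding nothing is inconclusive, since alphas escape from deeper than the SEM sees.

For now, I'd write that uranium and intense surface spots decline with distance, and leave the mechanism open.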